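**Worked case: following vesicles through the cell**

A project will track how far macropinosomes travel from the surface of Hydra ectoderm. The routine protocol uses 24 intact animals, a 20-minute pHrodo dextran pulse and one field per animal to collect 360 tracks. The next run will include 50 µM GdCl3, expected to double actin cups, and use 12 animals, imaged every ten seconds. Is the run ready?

The saving assumes that more machinery means more output. Whenever output requires further steps, visible machinery can overstate it. Long-stored algae illustrate this: their fluorescence can indicate capable photosynthetic equipment even though no electron transport is measurable under light.

Here the equipment is the cup, whereas a track requires a closed, visibly labelled vesicle. At the usual 15 tracks per animal, the run would deliver about 180, half its target.

The plan needs amending. In intact Hydra, 50 µM GdCl3 strongly increases cups without a detectable increase in filled macropinosomes after this pulse. It is not known whether cups fail to finish or some vesicles remain too weakly acidified to see. Restore all 24 animals, and count labelled vesicles in the first treated batch. Use fewer only after a side-by-side dextran pilot, with at least three independent preparations of about ten animals per condition, demonstrates a higher yield.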